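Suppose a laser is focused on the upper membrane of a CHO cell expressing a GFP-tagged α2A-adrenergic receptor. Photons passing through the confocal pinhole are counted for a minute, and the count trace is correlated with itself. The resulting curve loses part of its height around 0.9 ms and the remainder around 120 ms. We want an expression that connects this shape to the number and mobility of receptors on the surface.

For a Gaussian focus of radius w₀, diffusion along each lateral axis contributes (1 + τ/τD)^(−1/2), where τD = w₀²/(4D). Surface receptors have two such axes, giving

A = 1/(1 + τ/τslow).

The focus also penetrates about a micrometer into the cytoplasm. Receptors on internal membranes therefore contribute even when no GFP is cleaved off. They also move axially, where the focus is s times longer, giving

B = 1/[(1 + τ/τfast)√(1 + τ/(s²τfast))].

Independent populations add, while much faster dark-state switching multiplies the result:

G = (1/N)[1 − T + T exp(−τ/τT)][(1 − f)A + fB] + G∞.

N is the apparent number, T the dark fraction, and G∞ an offset. The weight f is a molecular fraction only for equal brightness. Fit with s calibrated and τT started at 5–10 µs, staying well below τfast.

Substituting blinking for B would assign the internal molecules to the surface. The derivation supplies a test, since only diffusion times contain w₀. Double the pinhole diameter, and retain B if the 0.9 ms decay slows. Otherwise, assign it to photophysics.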